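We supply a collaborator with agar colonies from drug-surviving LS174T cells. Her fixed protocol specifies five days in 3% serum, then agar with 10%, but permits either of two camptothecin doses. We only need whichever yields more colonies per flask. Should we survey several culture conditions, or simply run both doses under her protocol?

Lean culture precedes your assay, and past nutrition can sway later tests. Probiotic E. coli, for example, can survive or die in blood serum depending on their previous broth.

Likewise, five days in 3% serum nearly erases untreated LS174T colony formation, despite full-serum agar. That misleads when survivors are said to have gained something over the parental cells, a claim that needs both matched and full-serum controls.

Your decision uses no parental baseline. Any suppression will be equally present in production, so it belongs in the yield you measure. Run just the two doses under her protocol, plate replicate wells, and choose the one giving more colonies per flask.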